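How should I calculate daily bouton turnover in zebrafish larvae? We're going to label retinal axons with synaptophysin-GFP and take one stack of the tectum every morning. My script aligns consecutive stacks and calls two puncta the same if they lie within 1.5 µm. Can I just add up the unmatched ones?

**Best answer:** Test the script first. Puncta in some developing axons, even large puncta, move, split or merge within minutes. Any that relocate beyond your radius would score as both lost and gained.

At your youngest and oldest ages, record stacks every 30 seconds for 30 minutes. Run your script on the first and last, and inspect the unmatched puncta through the movie. If false turnover is negligible, confirm that over several hours before matching across days. Otherwise, follow individuals in rapid movies, and use the morning stacks to report net change in density (count/volume).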